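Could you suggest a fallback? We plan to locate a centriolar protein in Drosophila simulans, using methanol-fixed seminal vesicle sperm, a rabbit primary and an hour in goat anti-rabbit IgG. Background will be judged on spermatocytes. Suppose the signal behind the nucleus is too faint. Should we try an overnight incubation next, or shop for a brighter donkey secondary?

Either way, you would be optimizing brightness in one cell type while watching background in another. That rewards any unwanted binding peculiar to the first, because the control never registers it.

In D. melanogaster, most tested goat and donkey IgG conjugates, left on overnight, mark the mature sperm's centriolar region with no primary present, while spermatocytes can remain blank. The cause is unknown and simulans may differ, but your improved signal could be pure secondary.

Start by putting each candidate secondary alone on mature simulans sperm, with the incubation and exposure you intend to use. If the nuclear base stays dark, that reagent is usable. If it glows, skip the other ordinary secondaries and put an alpaca VHH or chicken IgY conjugate through that test, as the few tried in melanogaster are clean. Then optimize, keeping a matched nonimmune rabbit IgG slide beside each condition.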